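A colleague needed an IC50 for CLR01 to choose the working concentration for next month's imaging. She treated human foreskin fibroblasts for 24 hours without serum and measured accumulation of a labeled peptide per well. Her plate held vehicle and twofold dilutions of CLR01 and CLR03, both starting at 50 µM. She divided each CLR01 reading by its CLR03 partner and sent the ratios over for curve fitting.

The two highest ratios have 25 and 50 µM CLR03 in their denominators. Under these conditions, that analogue can reduce viability above about 16.7 µM, even though CLR01 is tolerated across her series.

If CLR01 leaves a fraction r of the signal and CLR03 leaves a fraction v of the cells, her ratio is roughly r/v. Supposing r were 0.4 and v were 0.7, a 60% inhibition would appear as 43%. The curve would flatten at high doses, distorting the IC50 and the working concentration chosen from it.

She should divide the CLR01 readings by vehicle and fit those values. She should also titrate both compounds on an identically treated plate, using MTT and nuclear counts with a cutoff fixed in advance, such as 90% of vehicle. The onset of harm is poorly defined, so 25 µM is only suspect until she checks.

CLR03 then serves as a separate specificity test at equal, tolerated doses, probably 12.5 µM and below. If inhibition begins only above those, her report should say that the cavity's role is untested.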